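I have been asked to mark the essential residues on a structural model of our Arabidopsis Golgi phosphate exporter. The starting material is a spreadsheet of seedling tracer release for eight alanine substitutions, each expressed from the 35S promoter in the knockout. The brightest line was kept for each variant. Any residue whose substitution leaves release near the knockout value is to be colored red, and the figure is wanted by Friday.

I can't color anything yet, because a fully active variant could give that value too. Strong overexpression can raise efflux as much as deletion, probably through a faint plasma membrane pool, even when growth recovers and the signal looks Golgi-localized. I need at least two native-promoter lines per variant and for the unmutated fusion, with transcripts near normal. I'll base the map on their fractional efflux, medium counts over medium plus tissue counts, beside wild type and the knockout. The 35S constructs belong in a separate gain-of-function experiment.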